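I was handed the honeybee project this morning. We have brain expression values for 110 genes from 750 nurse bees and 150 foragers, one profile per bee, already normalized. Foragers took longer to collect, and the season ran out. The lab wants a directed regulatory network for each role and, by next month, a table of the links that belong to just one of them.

My first impulse is to fit two graphs and list the disagreements. But 750 bees will reveal faint links that 150 cannot, and I would label those nurse-specific even when both roles have them.

Could I just cut the nurses to 150 throughout? That would quiet the faint shared links, but real nurse-specific links would fade too, and that loss is usually the greater one. The decision that matters most is keeping full power for the nurse list.

The forager list is another matter. Its evidence comes from foragers, so thinning the nurses takes none of it away and tends to reduce what I subtract. I can expect an equal or better AUROC there.

So I need three batches of fits, recording the share of graphs in which each edge occurs. Batch A uses bootstraps of 750 nurses, drawn with replacement. Batch B uses bootstraps of 150 foragers. Batch C uses fresh subsets of 150 nurses, drawn without replacement. I will sort nurse-only candidates by A − B and forager-only candidates by B − C. If the lab mostly cares about few false leads, I should evaluate B − A too, since matching is less dependable for precision.

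Before making the table, I will simulate pairs of known networks with 750 and 150 observations, using believable densities, effect sizes and distributions. I want AUROC and precision-recall area for both lists, with and without arrow directions. Those runs will also give me cutoffs that maximize F1 and settle PC versus FGES. PC is a sensible starting point at this gene count.

My report must say that the scores are heuristic and that some faint shared links may survive on the nurse list. The approach rests mostly on sparse, linear Gaussian simulations and is untested for hidden confounders or links that merely change strength. Next season, I will ask for foragers first.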